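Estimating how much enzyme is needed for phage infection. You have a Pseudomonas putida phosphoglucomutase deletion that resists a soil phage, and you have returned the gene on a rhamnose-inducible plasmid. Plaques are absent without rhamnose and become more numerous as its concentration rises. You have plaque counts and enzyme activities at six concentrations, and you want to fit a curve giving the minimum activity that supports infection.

A hasty fit could assign the enzyme a threshold that really belongs to rhamnose. A sugar inducer can itself reverse a sugar-metabolism defect, even with no mapped bypass or recovery of bulk polysaccharide. This is untested for your strain, so first titer the phage on wild type, empty-vector mutant and complemented mutant at every rhamnose concentration, including zero. Divide each titer by the wild type's on the same medium. If the empty-vector mutant stays resistant throughout, fit your curve. If it gains plaques, repeat the titration with a non-sugar inducer system.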